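More uridine inside a cell looks like faster uptake, but that reading can be wrong. Inhibiting nucleoside transporters can increase the uridine measured in control cells, possibly by preventing its escape. In general, what collects in a place depends on how easily it gets out.

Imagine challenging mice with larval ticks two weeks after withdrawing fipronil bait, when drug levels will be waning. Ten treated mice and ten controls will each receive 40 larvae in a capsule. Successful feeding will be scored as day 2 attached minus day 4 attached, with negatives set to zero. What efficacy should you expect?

Again, contents are standing in for movement while a drug interferes with exit.

| Uptake assay | Tick trial |
|---|---|
| Cellular uridine | Attached larvae |
| Continuing supply | Late or newly visible larvae |
| Possibly trapped uridine | Dead larvae still attached |
| Unmeasured efflux | Fed larvae dropping off |

Treated counts may barely fall, so expect a score near 100% even if some larvae finish feeding. Microscopy adds a problem of its own by missing many feeders.

This score is biased upward and should not be reported as efficacy, even with caveats. Collect replete larvae twice daily from a moat beneath each mouse until feeding ends. Use 100 × (C − T) / C, where C and T are control and treated means per host, and recalculate after allowing about eight weeks for molting.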